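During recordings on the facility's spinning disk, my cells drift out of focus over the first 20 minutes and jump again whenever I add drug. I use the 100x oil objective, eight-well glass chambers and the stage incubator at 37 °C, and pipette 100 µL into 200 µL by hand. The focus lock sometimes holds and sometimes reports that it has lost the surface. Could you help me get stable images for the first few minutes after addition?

The slow drift is most likely thermal, because the oil objective draws heat from the glass. The jump probably comes from touching the chamber or adding cooler liquid, and either can push the lock out of range.

- Warm the incubator and objective for at least an hour, using an objective heater if available. Let the mounted chamber settle for 30 minutes.
- Clamp the chamber and remove or loosen its lid beforehand, maintaining humidity and CO2 or using 20 mM HEPES.
- Keep the drug at 37 °C and add it over five to ten seconds without touching the well. If it still jumps, try 50 µL of 5x drug into 200 µL through tubing taped to the stage.
- For the lock, use clean #1.5 glass and bubble-free oil suited to 37 °C, stay near the well center, and set the offset after warming. Check the oil after changing wells, since travel thins it.

Rehearse with medium alone. An instant jump suggests contact, while a shift that recovers over a minute or two suggests temperature. Lock failure without any addition points to the oil or glass.

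For real runs, record two minutes of baseline and keep acquiring through the addition. If the lock remains unreliable, turn it off, collect stacks spanning about 3 µm either side in 0.5 µm steps, and realign afterward.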